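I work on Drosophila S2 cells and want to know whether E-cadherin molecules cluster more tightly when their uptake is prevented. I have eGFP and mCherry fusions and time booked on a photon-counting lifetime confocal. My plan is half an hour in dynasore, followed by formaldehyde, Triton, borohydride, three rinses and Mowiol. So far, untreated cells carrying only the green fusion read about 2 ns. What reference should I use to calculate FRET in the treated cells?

Most people would reach for green-only cells given the same drug. Those can expose trouble here, but cannot reliably correct it. Dynasore is a green and red emitter that may survive your whole protocol and permeate the Mowiol, cutting the apparent lifetime to roughly a third. Its weight in each decay depends on how bright and how quenched that cell's eGFP is, so reference and sample are distorted unequally.

Use your first session as follows.

1. Prepare no-cell, untransfected and green-only slides with dynasore or solvent, keeping the planned delay before imaging.
2. Examine raw counts in both colours, especially between cells.
3. Estimate f, the counts that dynasore adds to untransfected cells divided by total counts in expressing cells. False efficiency is about f(1 − τdrug/τcell), using the drug's lifetime and the clean donor's.
4. Unless that is well below your expected effect, deplete dynamin by shibire RNAi instead, and confirm that cadherin uptake stops.

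Back up any shortening with acceptor anisotropy under polarised donor excitation, which should also fall. This warning rests on sparse evidence, and your slides will show whether it applies to fly cells.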